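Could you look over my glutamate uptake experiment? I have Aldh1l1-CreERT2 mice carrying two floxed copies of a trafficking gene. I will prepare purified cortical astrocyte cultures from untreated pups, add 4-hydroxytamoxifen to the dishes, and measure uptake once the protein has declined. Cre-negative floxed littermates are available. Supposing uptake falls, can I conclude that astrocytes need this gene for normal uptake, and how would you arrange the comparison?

Yes, this design supports that conclusion for cultured astrocytes.

Assigning a phenotype becomes difficult with this driver when tamoxifen is given to a whole mouse. It can then lower a floxed gene's protein in tongue nerves, as is known for Cav2, and other Aldh1l1-expressing tissues become candidates too. You are inducing deletion in purified cortical cultures from animals that never received the drug. No peripheral nerve or liver is present to influence your reading, so a standard culture comparison will do.

1. Genotype the pups and prepare separate cultures from Cre-positive and Cre-negative floxed littermates. Keep track of which animal supplied each culture.

2. Plate at equal density and confirm purity with your routine astrocyte staining.

3. Split each culture between 4-hydroxytamoxifen and vehicle. The treated Cre-negative wells reveal effects of the drug itself, while the Cre-positive vehicle wells give a baseline from the same cells.

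4. Confirm recombination by deleted-allele PCR, and follow the protein by immunoblot in spare wells. Existing protein has to turn over after the gene is gone, so choose the assay day from the blot.

5. Measure uptake in all four conditions together, using an incubation short enough for uptake to remain linear. Subtract the assay blank and normalize to cell number or total protein. Check viability so that dying cells are not mistaken for a transport defect.

6. Average replicate wells to obtain one value per condition for each independent culture. Then test whether the change from vehicle to drug differs between the genotypes.

There is no need to collect nerves, stain for Schwann cells or breed a second driver for this question. Go ahead with the cultures, and read a reduction specific to the induced Cre-positive wells as a consequence of losing the gene in astrocytes.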